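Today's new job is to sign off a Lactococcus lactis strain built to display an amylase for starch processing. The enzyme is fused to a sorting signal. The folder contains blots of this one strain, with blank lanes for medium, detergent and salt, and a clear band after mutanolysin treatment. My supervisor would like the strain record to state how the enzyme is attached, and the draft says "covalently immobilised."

What would I see if the sorting reaction had failed? The fusion might leak out, but it might also lodge in the wall, survive both washes and emerge when mutanolysin destroys the mesh. That would reproduce everything in the folder. I cannot say how likely it is, so the record gets "tightly wall-associated" until I have a comparison.

The essential addition is the same fusion with its sorting motif disabled. A host lacking every sortase would also serve, but removing just the housekeeping enzyme could leave another active.

From both constructs I need medium and parallel extracts made with buffer, 0.5% SDS, 1 M LiCl and mutanolysin in sucrose. I will match loading by optical density times culture volume. Empty-vector cells will check the antibody, and a known non-covalent binder will check the washes.

Extra amylase in the mutant's medium or washes would justify "motif-dependent anchoring," even with a persistent digest band. Matching patterns would leave the matter open, and I would request mass spectrometry to look for the linkage itself.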